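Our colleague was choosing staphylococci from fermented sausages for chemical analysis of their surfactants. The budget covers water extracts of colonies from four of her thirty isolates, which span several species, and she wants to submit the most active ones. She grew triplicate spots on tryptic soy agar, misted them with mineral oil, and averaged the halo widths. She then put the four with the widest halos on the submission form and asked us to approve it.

The shortlist should wait, because it was chosen for reach across agar and the analysis needs active colony extracts. Staphylococcal species can make different surfactant peptides, and those that remain near the colony earn small halos. She could therefore be excluding her best sample, however closely the triplicates agree. Evidence on how often this happens is thin, so she should check all thirty, including those without halos.

She should regrow three independent cultures of each on paired plates and repeat the misting on one set. Each untreated colony goes into 500 µL of sterile water for 10 seconds of vortexing, with optical densities matched if sizes vary. A 20 µL drop is then photographed after one minute on flat Parafilm, beside water and 1% SDS. The diameters give relative spreading as (sample − water) / (SDS − water).

The four places should go to the strongest spreaders, with twofold dilutions to resolve any plateau. Isolates whose halos and drops conflict need retesting, and both values should be reported separately. This selects for water-extractable activity and does not establish peptide concentration.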